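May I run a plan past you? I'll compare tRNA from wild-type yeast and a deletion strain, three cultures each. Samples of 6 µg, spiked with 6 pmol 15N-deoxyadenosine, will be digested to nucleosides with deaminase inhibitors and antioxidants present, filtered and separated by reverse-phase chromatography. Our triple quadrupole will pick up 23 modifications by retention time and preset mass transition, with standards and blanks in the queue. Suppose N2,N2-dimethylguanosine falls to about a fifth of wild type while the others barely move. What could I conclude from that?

You could conclude that the deleted gene is needed for normal N2,N2-dimethylguanosine levels in tRNA, and that its effect is selective among the modifications you measured.

Could background ions be responsible? They'd have to match both retention time and transition, and your blanks would reveal them. A shared background would also add to both strains, shrinking the difference, so it wouldn't create a fivefold drop. The other nucleosides staying steady argues against unequal loading or digestion, and the spike tracks instrument response.

Trm1 makes this modification at position 26, so I'd suspect an effect on its abundance, activity or access to tRNA, although the gene's role could be indirect.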